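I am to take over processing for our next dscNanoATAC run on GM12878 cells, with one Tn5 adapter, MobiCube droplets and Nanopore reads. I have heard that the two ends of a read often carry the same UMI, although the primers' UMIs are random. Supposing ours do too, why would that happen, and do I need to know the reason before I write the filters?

The matching itself is normal for this preparation. About four in five reads with two barcodes have one UMI at both ends.

The reason is less certain. Each strand has complementary adapters at its ends, and they probably pair briefly into a hairpin, letting the 3′ end copy the strand's own barcode and UMI. Unequal UMIs may come from a second primer tagging the far end. That account is unproven, so I will describe it only as likely.

My filters don't depend on it. What matters is that cutting these reads would take away about half of my usable data. Before filtering on clipping, I will inspect about 100,000 reads to confirm that matching far exceeds a within-cell shuffle, that the matched UMIs vary, and that the inserts align once. An insert followed by its reverse complement remains an artifact.

I will remove reads with unlisted or conflicting cell barcodes. Matching reads that align once will stay, together with the unequal-UMI and one-barcode reads, and I will collapse duplicates by cell and mapping coordinates.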